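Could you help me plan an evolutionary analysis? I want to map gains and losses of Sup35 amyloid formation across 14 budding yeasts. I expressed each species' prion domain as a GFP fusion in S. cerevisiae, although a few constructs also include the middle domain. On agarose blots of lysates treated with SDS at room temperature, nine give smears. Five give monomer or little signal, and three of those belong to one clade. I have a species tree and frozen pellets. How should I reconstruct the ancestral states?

Rerun the samples with and without boiling before reconstructing anything, and code a smear in either lane as positive. Some amyloids enter agarose only after boiling, so your apparent loss could be a clade with unusually resistant polymers. This behavior is known from one ortholog and its frequency is unknown, but your pellets let you check.

1. Clear fresh lysates gently, at 1,600 g for 10 minutes, so large assemblies stay in the sample.
2. Bring them to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol. Split all 14, giving one portion about 7 minutes at room temperature and the other the same time in boiling water. Boiling alone would erase heat-sensitive positives.
3. Load the pairs together on 1.8% agarose with 0.1% SDS, with soluble and heat-sensitive amyloid controls. Blot the wells too, and verify that boiling collapsed the amyloid control.
4. Code a species as positive whether its smear collapses, persists or appears only with heat. The last two patterns indicate heat-resistant amyloid, and requiring collapse would put false losses on your tree.
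5. Code monomer alone in both lanes as not detected. Treat pairs with no migrating protein as missing data until you have examined expression, clearing losses and transfer.
6. Corroborate positives in cells, since detergent resistance does not establish structure. Look for assemblies that bind thioflavin T and also outlast 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Gel-like condensates can pass the hexanediol test alone.
7. Make construct boundaries comparable and test each new construct both ways. Length can change whether a polymer needs heat to migrate.

Then fit a two-state likelihood model on your tree, and repeat it with doubtful species coded as unknown. Describe any remaining losses as specific to this host strain and expression level, because some domains form amyloid only when another prion is present.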